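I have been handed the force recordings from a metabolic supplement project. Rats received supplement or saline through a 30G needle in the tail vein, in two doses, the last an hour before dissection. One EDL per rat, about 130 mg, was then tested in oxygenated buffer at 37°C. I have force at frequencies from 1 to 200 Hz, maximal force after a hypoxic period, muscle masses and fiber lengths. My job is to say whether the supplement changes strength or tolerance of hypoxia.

Before I start, I need to decide what a healthy saline control should look like. A fine needle and an EDL tested soon afterwards make me pause. When that needle is run twice along the isolated muscle itself, maximal force can drop by something like 30%, with or without saline. In that case I would lower my expectation and ask for a needle-only group.

These doses went into the tail vein, though. The supplement reached the EDL through the blood, and the needle never touched it. I can analyze this as an ordinary two-group experiment.

First, I will calculate each muscle's cross-sectional area as mass divided by the product of fiber length and density, using grams, centimeters and 1.06 g/cm³. Dividing force by that area keeps a larger muscle from looking intrinsically stronger.

Second, I will check the saline group's maximal specific force against our normal range, with no discount. If it is low, I will look into dissection, oxygen supply, length setting and stimulation. I cannot blame the dosing needle.

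Third, I will plot the force–frequency curves and compare maximal specific force between supplement and saline, with a confidence interval for the difference. Each rat counts once, however many contractions its muscle performed.

Fourth, I will divide each muscle's maximal force after hypoxia by its own value beforehand and compare those fractions between groups. That separates tolerance of the challenge from starting strength.

Finally, I will put the absolute values beside the fractions, since a better percentage could still belong to a weaker muscle. The saline rats already control for restraint, venipuncture and fluid, so I have no extra group to request.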